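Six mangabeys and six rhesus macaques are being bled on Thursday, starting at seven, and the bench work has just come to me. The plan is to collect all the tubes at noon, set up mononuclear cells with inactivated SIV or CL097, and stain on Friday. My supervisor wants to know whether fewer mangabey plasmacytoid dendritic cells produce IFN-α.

The time that matters most is when brefeldin A goes in. Virus-driven IFN-α is well under way within 2 hours, and mangabeys wind down while macaques keep going. An evening addition could leave me reporting a short response as a missing one. I'll set a 2-hour timer for each plate and add 10 µg/mL when it rings. Noon pickup must go too, since mangabey cells may lose responsiveness over the morning. Neither effect is firmly measured, so spare blood will test a noon start and blocks at 4 and 8 hours.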